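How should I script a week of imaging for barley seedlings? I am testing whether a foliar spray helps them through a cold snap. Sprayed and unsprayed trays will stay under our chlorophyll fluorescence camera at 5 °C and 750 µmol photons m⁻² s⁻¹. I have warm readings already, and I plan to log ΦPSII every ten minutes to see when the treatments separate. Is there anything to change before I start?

The detail that stands out is six saturating pulses an hour on the same chilled leaves for a week. In cold, brightly lit Arabidopsis, measuring more often than hourly can substantially inhibit the plants. The pulses add very little light, but they may flood the electron carriers when carbon fixation and repair are slow. You could end up testing whether your spray protects against the camera.

Start at one reading every 60 minutes, calculating ΦPSII = (Fm′ − F′)/Fm′ from the steady signal F′ and pulse maximum Fm′. Take Fv/Fm once before dawn. If your script includes daytime dark relaxation, hold it to about two minutes, since longer darkness can also be stressful.

The evidence for the hourly limit is thin, and barley may differ. Keep extra seedlings from both treatments in the same cold and light, pulsed only before dawn. Compare their Fv/Fm with the main trays daily, and their ΦPSII once at the end. If the main trays lag, space the readings further apart. Go faster only if a full-week pilot with your pulse settings shows no penalty.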